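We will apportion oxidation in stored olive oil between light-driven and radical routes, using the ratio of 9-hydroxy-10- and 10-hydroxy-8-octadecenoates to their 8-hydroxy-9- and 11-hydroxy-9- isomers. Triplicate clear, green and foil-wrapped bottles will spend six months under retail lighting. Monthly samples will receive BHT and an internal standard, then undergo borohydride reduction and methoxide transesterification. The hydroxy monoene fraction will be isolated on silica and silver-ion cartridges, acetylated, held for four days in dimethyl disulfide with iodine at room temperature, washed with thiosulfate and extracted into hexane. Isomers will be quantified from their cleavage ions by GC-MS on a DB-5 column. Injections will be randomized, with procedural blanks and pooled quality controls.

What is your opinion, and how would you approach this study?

Your ratio has a sound mechanistic basis. Singlet oxygen converts oleate into the 9- and 10-hydroperoxides, whereas radical oxidation gives all four isomers in broadly similar amounts. The foil-wrapped bottles provide the radical baseline, although radical chains started by light-generated peroxides will also count as radical oxidation.

The early preparation should preserve that information. BHT limits further oxidation, borohydride converts labile hydroperoxides into alcohols, and methoxide avoids acid-catalyzed rearrangement. Borohydride also reduces ketones, but leaves their oxygen on the same carbon. Linoleate products could interfere, but the silver-ion step should largely remove them.

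The dimethyl disulfide step is harder to defend. It works well for isolated double bonds, but all four of your analytes would be allylic acetates. During four days with iodine, the acetate can participate in the reaction at the neighboring double bond, migrate, or be displaced by a methylthio group with an allylic shift. You therefore cannot assume that each isomer gives one simple adduct.

This is especially damaging because an allylic shift connects the 9-hydroxy-10-ene structure with the 11-hydroxy-9-ene, and the 10-hydroxy-8-ene with the 8-hydroxy-9-ene. Each pair could yield common products, merging your numerator with your denominator and potentially making photo-oxidation look radical. Blanks and pooled controls would not reveal this, since the distortion could be perfectly reproducible.

I would keep the storage design and cleanup, but replace acetylation and dimethyl disulfide treatment with silylation using BSTFA. The trimethylsilyl ethers locate the oxygen directly by alpha cleavage, with expected ions at m/z 227 and 271 for the 9- and 10-hydroxy isomers, and 241 and 285 for the 8- and 11-hydroxy isomers. Before starting, run photosensitized and dark-autoxidized methyl oleate, separately and in known mixtures, through the whole method to calibrate the ion ratio. I am fairly confident that the original derivatization risks a misleading apportionment, though its extent is uncertain.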